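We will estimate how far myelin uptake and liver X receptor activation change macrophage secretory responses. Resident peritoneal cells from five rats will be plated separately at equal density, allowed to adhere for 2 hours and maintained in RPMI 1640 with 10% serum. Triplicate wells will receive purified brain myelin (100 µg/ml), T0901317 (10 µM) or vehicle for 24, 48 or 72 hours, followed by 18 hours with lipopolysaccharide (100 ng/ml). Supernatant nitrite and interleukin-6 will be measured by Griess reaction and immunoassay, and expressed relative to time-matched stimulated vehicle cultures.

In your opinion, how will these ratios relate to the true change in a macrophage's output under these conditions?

A supernatant ratio represents output per macrophage if treated and vehicle wells hold similar numbers of living cells and the assays respond equally in both. Time matching accounts for culture ageing, and the medium, serum, plastic and lipopolysaccharide are shared. The solvent also cancels when matched across wells.

Cell loss is the first possible exception. To mimic a halving of secretion, treatment would have to kill or detach about half the cells. Macrophages ordinarily tolerate this myelin load, storing or exporting its lipid, and 10 µM T0901317 in 10% serum is a usual nonlethal exposure. Resident cells also divide little, so unequal growth should not separate the groups. A viable count at harvest would document this, but a large difference is unlikely.

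Myelin could also affect the measurements by scattering light in the Griess reaction or binding some lipopolysaccharide. Much of it will have settled or been ingested, and routine rinsing and clarification of supernatants remove most of the rest. At 100 ng/ml the stimulus is near saturation, so most would have to be sequestered to matter. The nitrate in RPMI is not detected by a direct Griess reaction, and standards made in medium account for phenol red.

T0901317 can also act on other nuclear receptors at 10 µM. That limits how exclusively its effect can be assigned to liver X receptors, but does not distort the size of the measured change.

The ratios should therefore be reasonably faithful estimates of the change in average output per macrophage, with no substantial bias in either direction. A blank-corrected ratio of 0.6 can be read as roughly 40% less nitrite or interleukin-6 released over the 18-hour stimulation, with each rat compared against its own vehicle cultures.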